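"Hardly expressed" is the tempting verdict when HIV envelope protein barely stains with an antibody to its receptor-binding site. Yet the protein may be abundant, with a neighbouring sugar chain screening that one patch from view.

Likewise, nanoparticles can carry ligands yet bind little protein when their tethers are no longer than the dense surrounding polymer, which probably engulfs them. Shortening that polymer improves binding. In each case, a site's surroundings govern whether it registers.

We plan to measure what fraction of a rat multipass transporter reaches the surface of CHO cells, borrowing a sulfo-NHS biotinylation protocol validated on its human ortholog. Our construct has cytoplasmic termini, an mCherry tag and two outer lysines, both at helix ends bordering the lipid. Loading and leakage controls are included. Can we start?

The plan assumes that closely hemmed-in sites will react. Wherever they don't, the estimate falls short.

- **Site:** the lysines match the antibody's patch and the ligands.
- **Screen:** the membrane may act like the sugar or polymer, but cannot be trimmed back.
- **Error:** delivered transporter could be scored as intracellular.

One check comes first, because an ortholog's success is insufficient. Biotinylation detects human TMC1 but largely misses surface mouse TMC1, probably through inaccessible lysines. Establish whether a known surface-localized version of the rat construct labels well above an ER-retained one. If not, compare delivery against those controls by quantitative confocal overlap with EGFP-CAAX, and confirm by blotting isolated plasma membranes, normalized to Na/K-ATPase.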